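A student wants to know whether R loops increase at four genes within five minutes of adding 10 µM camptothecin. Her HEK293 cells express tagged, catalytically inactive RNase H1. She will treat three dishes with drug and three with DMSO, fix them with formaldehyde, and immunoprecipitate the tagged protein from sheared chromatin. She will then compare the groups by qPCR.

**1. When does a prompt harvest hide camptothecin-induced hybrids, and does that apply here?**

It happens in DNA-RNA immunoprecipitation (DRIP) from unfixed human cells. After this pulse, immediate SDS lysis misses transient gains and reduces stable ones at selected loci, so that assay needs a PBS wash and 15 drug-free minutes first. Unsealed topoisomerase I nicks are suspected of destabilizing hybrids during extraction, though the link is unproven.

This student is crosslinking her cells and pulling down inactive RNase H1. That assay is R-ChIP, which detects the gains without recovery. She can harvest promptly, as usual.

**2. What steps should she follow?**

She should stagger the dishes so that each gets exactly five minutes of drug or DMSO. As each pulse ends, she crosslinks with 1% formaldehyde for 15 minutes at room temperature. She then quenches with glycine, washes with cold PBS and collects the cells.

Next she prepares and shears the chromatin, saves an input aliquot, and immunoprecipitates with an antibody against the tag, alongside a control antibody. She washes the beads, elutes, reverses the crosslinks and purifies the DNA. Finally, she runs qPCR at the four genes and a negative locus, calculates percent input, and compares drug with DMSO across the replicates.

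**3. What would an increase mean, and would a washout improve the experiment?**

A reproducible increase at a target, absent from the negative locus, would indicate that extra hybrids already exist when the pulse ends. Its size would not be directly comparable with a DRIP value. A washout would weaken her claim about timing, since hybrids might form or lengthen while she waited. She should fix the cells at five minutes, with no recovery period.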